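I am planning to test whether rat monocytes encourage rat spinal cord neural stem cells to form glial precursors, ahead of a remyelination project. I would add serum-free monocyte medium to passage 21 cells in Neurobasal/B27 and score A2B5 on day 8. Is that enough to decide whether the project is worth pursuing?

Test cells below passage 10 in KnockOut DMEM/F-12/B27, beside Neurobasal/B27 on the same plate. In one human neural stem cell line, monocyte medium raises A2B5 only in the former base, and that rise is absent at passages 20–30. Whether rat cells share this behaviour is unknown, so your design might miss a response.

Give each base 25% conditioned medium, 25% cell-free medium or a known differentiation inducer, then count total and A2B5-positive cells. Shelve this approach only if both bases stay flat despite viable monocytes and a successful inducer.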